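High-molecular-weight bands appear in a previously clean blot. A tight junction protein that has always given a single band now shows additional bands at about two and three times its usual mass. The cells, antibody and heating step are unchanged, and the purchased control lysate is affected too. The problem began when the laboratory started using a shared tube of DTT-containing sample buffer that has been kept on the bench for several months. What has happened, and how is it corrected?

The DTT has almost certainly oxidised on the bench, so the samples are no longer fully reduced and the protein is running as disulfide-linked dimers and trimers. The affected control lysate also points to the shared buffer.

- Discard the tube and use new sample buffer, adding DTT to a final 50 to 100 mM just before use. Fresh 5% 2-mercaptoethanol also works.
- Confirm the cause by running one lysate in old and fresh buffer, with an empty lane between them because reducing agent diffuses. The extra bands should collapse into the monomer.
- Store 1 M DTT in single-use aliquots at -20°C.

Existing samples can usually be rescued by adding fresh DTT and reheating. Repeat any quantification from affected blots, since the monomer band will have underestimated the total.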